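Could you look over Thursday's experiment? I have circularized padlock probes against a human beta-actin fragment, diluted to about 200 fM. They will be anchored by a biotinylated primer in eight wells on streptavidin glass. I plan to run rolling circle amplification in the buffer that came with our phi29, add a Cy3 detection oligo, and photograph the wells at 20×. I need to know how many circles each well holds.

Put 15% PEG 4000 in the amplification reaction, using 15 µl of 50% stock per 50 µl. With the supplied buffer alone, products spread into faint, ragged shapes with multiple peaks, so your software will overlook some and split others. With PEG present as they grow, expect roughly one bright, round spot per captured circle. Compaction oligos are much less effective and add nothing alongside PEG. The best percentage is established for only one slide type, so try 0, 10, 15 and 20% first, judging number, brightness and roundness.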